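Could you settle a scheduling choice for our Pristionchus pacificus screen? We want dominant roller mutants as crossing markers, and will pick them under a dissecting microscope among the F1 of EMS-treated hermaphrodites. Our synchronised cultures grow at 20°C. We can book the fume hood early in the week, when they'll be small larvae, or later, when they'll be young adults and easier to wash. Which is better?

The two bookings differ in how often the exposed DNA will be copied before it enters the generation you score. Lesions turn into mutations after an unpredictable number of replications. With many still to come in the parent, the change is settled before fertilisation. With few, it may appear in only one branch of the embryo.

The later slot could thus give you worms with mutant skin and normal germ cells, which roll convincingly and are useless as marker stocks. Such mosaicism probably explains why dominant F1 candidates from EMS-treated C. elegans adults seldom transmit. I suspect the same in your species, though only progeny testing will tell.

Take the early slot. In C. elegans the target is about L2, and clusters of siblings sharing one mutation are much smaller than you would predict. Pristionchus molts once inside the egg, so choose larvae with a small, still dividing germline instead of copying stage numbers or hours. Spread the parents over many plates, keep one line per plate, and require rollers in the F2. A small batch treated as adults would show whether stage affects transmission.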